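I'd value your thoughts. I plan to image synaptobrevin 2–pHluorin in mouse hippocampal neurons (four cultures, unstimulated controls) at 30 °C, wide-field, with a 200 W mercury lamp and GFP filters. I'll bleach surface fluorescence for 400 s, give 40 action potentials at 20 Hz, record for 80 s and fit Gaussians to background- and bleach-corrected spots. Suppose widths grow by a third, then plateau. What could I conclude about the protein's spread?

During the 400 s bleach, a synaptobrevin molecule on the surface carries a bright pHluorin that absorbs blue light until it is destroyed. One inside a vesicle sits at about pH 5.5, where its protonated chromophore absorbs little of that light, so it is largely spared. The bleached molecules remain in the membrane, leaving protein numbers and binding partners essentially as they were.

The terminal meanwhile experiences nearly seven minutes of illumination and some reactive oxygen, which could impair retrieval or alter mobility. Unstimulated controls would not fully reveal this. However, filtered wide-field lamp light is far less intense than a focused bleaching laser, the ultraviolet is excluded, and the chromophore is shielded within its protein barrel. To create the result, damage would have to mobilise or trap much of the protein while leaving evoked release working. That is unlikely in boutons with brisk responses and normal fluorescence decay, and a shorter bleach in a few fields would check it cheaply.

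On stimulation, a protected molecule reaches the surface within the 2 s train, brightens and moves away from its release site. Over the following tens of seconds it may be retrieved and quenched again. Late widths therefore describe the molecules still visible, and a fading spot could lose faint tails into the background. This matters if the plateau appears only as the signal vanishes. Free diffusion at a rough 0.1 µm²/s would add about 2 µm² of variance along the axon in ten seconds, far beyond a one-third widening of a submicron spot, so a plateau with good signal remaining is informative.

The supported conclusion is that newly exocytosed synaptobrevin 2–pHluorin spreads locally and then stays largely confined around the bouton. A one-third increase in width means about 78% more variance, and subtracting initial from plateau variance removes the fixed optical blur. The widths alone do not distinguish barriers from binding or endocytic recapture as the cause.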